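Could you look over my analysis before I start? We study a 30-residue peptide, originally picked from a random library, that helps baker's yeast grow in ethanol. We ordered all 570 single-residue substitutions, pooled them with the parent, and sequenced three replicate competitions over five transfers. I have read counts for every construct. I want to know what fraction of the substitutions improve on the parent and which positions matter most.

The usual approach scores each sequence separately, which misleads when supposedly independent random peptides include accidental families of mutants. One founder then gets counted many times, and the sequences need clustering first. Your 570 substitutions were ordered deliberately, however, and their differences are what you want to measure. Clustering would collapse the experiment into one row, so go ahead variant by variant.

1. Match reads to the ordered constructs and set aside those with too few starting reads.

2. In each replicate, fit the slope of ln(variant reads/parent reads) against generations. Using the parent matters because a rise in the pool only means beating its average.

3. Combine the replicates into a fitness estimate and standard error, and test against zero while controlling the false discovery rate.

4. Divide significantly improved variants by measurable variants, and say how many were excluded.

5. Plot effects by position and replacement residue to locate sensitive sites.

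Your fraction describes substitutions in this parent under these conditions. It does not estimate how often random peptides are useful.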